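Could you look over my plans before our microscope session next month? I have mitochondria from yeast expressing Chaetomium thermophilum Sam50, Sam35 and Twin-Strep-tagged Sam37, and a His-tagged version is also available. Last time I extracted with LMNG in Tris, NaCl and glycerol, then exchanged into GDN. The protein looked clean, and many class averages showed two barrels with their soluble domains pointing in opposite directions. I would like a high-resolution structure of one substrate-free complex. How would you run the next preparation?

Those classes probably show artificial dimers joined through barrel edge strands. Their contacts confound the gate conformation, and sorting them out wastes material. The key change is to include 200 mM arginine from extraction through elution. Start with membranes, since it may not reverse established pairing.

1. Divide the material so that you have a control without arginine. Work cold and check each buffer's pH after adding arginine.
2. Suspend membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors.
3. Add detergent last. Use 2% LMNG for 1.5 hours or 2% GDN overnight.
4. Clarify the extract and bind it to Strep-Tactin.
5. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN.
6. Elute with that buffer plus 2.5 mM desthiobiotin.
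7. Perform size exclusion without arginine, in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Concentrate the peak to about 5–6 mg/mL.
8. Compare both preparations by blue-native PAGE, including the final concentrates. Confirm all three subunits by SDS-PAGE, and look for surviving dimers in two-dimensional classes.

Some pairs will probably remain. The optimal dose is unknown, so measure the enrichment and settle on the least arginine that gives mostly single complexes.

If you need another additive, heat purified protein with candidates from 20 to 95 °C at 1 °C per minute, including buffer and water controls. Track both unfolding and aggregation, then take hits through the steps above, because stabilization alone does not demonstrate monomers.

Prefer your Strep construct, as nickel capture is untested here. To pilot it, omit EDTA and desthiobiotin, wash with 20 mM imidazole and elute with 300 mM. Arginine can weaken nickel binding, so examine the flow-through and washes. If losses are heavy, lower the imidazole or arginine, or return to Strep capture.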